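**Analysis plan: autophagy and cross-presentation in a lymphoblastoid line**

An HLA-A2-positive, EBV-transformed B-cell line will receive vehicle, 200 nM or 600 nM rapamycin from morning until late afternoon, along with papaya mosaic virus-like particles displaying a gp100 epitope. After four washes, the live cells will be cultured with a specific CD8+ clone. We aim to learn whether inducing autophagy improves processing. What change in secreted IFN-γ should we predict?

Rapamycin-treated EBV-transformed B cells elicit less IFN-γ even after extensive washing, and even when they present a minimal peptide that requires no processing. We therefore predict a decrease, although reasoning from autophagy alone would suggest an increase. The decrease probably arises at a step common to both antigens, with any change in processing superimposed in either direction. We expect viability, uptake and surface MHC-I to look normal over the first three hours, so those checks cannot validate the readout.

The design will accordingly include minimal peptide with vehicle and at both drug concentrations. Peptide and particles will first be titrated to give similar responses below the plateau.

For each concentration and independent experiment, we will calculate:

- Particle ratio = particle response with rapamycin ÷ particle response with vehicle.
- Peptide ratio = peptide response with rapamycin ÷ peptide response with vehicle.

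The primary analysis will compare these ratios directly. Matching decreases will be reported as giving no evidence of altered processing. We will advance a possible processing effect only where the ratios differ and measured uptake does not account for the gap.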